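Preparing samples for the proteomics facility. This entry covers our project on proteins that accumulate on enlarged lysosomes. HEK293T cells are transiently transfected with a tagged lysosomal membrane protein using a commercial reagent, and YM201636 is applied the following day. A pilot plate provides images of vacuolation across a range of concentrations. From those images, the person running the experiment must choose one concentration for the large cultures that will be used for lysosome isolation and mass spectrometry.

1. Wash pilot cultures and controls at least three times with warm complete medium before dosing. One exchange leaves transfection reagent, which can precipitate YM201636 and distort the dose curve.
2. Add drug made up in reagent-free medium, so that residue is not reintroduced.
3. Inspect for crystals, and repeat with more washes if they appear. The wash count is an untested precaution, and vacuoles can form despite partial drug loss.
4. Select the concentration from washed cultures only, and wash the large cultures likewise, because differing residue could change the delivered dose.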